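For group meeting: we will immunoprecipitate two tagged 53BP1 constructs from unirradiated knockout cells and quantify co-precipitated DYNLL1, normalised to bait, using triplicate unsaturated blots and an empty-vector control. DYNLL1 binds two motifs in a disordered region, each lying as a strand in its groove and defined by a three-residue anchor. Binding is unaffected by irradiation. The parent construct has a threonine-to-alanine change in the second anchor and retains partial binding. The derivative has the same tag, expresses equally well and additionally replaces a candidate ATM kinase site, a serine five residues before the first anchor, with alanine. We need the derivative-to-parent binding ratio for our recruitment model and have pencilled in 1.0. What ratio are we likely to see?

The measurement should support a ratio. The tag and expression are matched, bait normalisation handles recovery, and unsaturated blots with an empty-vector control handle linearity and background. Knockout cells also exclude endogenous 53BP1 as a bridge to DYNLL1. What needs weighing is whether the added substitution is neutral.

The case for 1.0 is presumably that the serine is a kinase site, the cells are unirradiated, and irradiation does not affect binding anyway. That argues against a role for damage-induced phosphorylation. However, alanine also removes the serine's hydroxyl group, and the irradiation result says nothing about whether the unmodified side chain matters.

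Could that side chain reach DYNLL1? The three-residue anchor identifies the motif, but the bound strand runs for roughly eight residues, mostly on the anchor's N-terminal side. A serine five residues upstream therefore lies at or near the end of the groove, where it could form hydrogen bonds or help position the strand. Disorder in the free protein is no protection, since this segment becomes ordered on binding. Alanine could preserve the backbone contacts and be tolerated, but the position cannot be assumed to lie outside the interface.

The parent makes any such effect more important. In wild-type 53BP1, two motifs and avidity could conceal a modest loss of affinity. With the second anchor damaged, the remaining binding probably depends mainly on the first motif, the very one being altered. Partial binding also suggests there is little reserve, and a faster off-rate would be compounded during washing.

I therefore expect a ratio below 1.0, possibly well below, although the spacing alone cannot establish the size of the loss. Run the immunoprecipitation as designed and replace the pencilled value with the measured one, without treating a reduction as evidence of ATM regulation.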